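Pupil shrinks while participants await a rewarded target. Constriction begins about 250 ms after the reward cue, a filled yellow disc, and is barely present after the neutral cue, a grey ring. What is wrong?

You're almost certainly seeing the pupillary light reflex. A filled yellow disc probably sends much more light to the eye than a grey ring, and 250 ms is a typical reflex latency. Reward-related dilation is slower and usually much smaller, so it could easily be hidden underneath.

1. Confirm it by showing both cues to a few people who don't know their meaning, about 30 times each, with no task or reward. The same difference in constriction means the images are responsible.
2. Replace them with cues of identical colour, luminance and area, such as one bar tilted left or right. Check them with a photometer. Simply dimming the yellow isn't enough, because changes in colour and pattern also cause constriction.
3. Counterbalance which cue signals reward across participants, so any remaining visual difference cancels out.
4. Leave about three seconds between cue and target, with central fixation and an unchanging background. Subtract a baseline from the 200 ms before the cue, and analyse the last second before the target. Compare the slope of the final rise as well as mean size, since late preparation can speed dilation before the sizes separate.
5. Repeat the passive test with the new cues before running the study. A small dip after both is normal, provided it's the same size.

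If the cues needn't be visual, two loudness-matched tones, also counterbalanced, avoid the problem altogether. If you must keep the disc and ring, reverse their meanings for half the participants and record a passive block before learning, so you can subtract each person's response to each image. That correction is only approximate, since attention also alters the reflex.

In the data you already have, reward and cue appearance are completely confounded, and neither baseline correction nor a later window will separate them, because recovery from constriction takes seconds. I wouldn't interpret that pupil contrast, in size or slope, as a reward effect. You can still ask whether, within rewarded trials, a larger or faster-dilating pupil before the target predicts a faster response, since the cue is the same throughout.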